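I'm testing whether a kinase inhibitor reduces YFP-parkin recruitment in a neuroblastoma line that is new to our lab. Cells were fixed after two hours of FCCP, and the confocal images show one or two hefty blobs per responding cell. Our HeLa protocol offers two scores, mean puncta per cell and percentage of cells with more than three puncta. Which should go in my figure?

Neither should lead the figure. The cutoff labels your responders negative, and mean counts can register FCCP while overlooking blobs that the inhibitor only shrinks or fades.

Segment the blobs whole and plot two values per cell: their combined area, and their mean YFP signal divided by that of the remaining cytoplasm. Include the fraction of cells without blobs, which have zero area and an undefined ratio. A fall in both values across independent plates supports less recruitment at two hours, once you have excluded toxicity and altered mitochondrial clustering.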